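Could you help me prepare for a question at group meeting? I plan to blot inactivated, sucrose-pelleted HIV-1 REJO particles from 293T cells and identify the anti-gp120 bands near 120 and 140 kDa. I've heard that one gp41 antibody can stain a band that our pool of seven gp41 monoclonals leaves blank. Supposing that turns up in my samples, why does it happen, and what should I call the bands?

The reason is unsettled, but the pattern is real. With 293T-derived REJO, the seven-antibody pool stains free gp41 strongly and neither doublet band, while 2F5, against gp41's membrane-proximal external region, weakly stains the upper one. That band is likely uncleaved gp160, although it could be mostly a gp120 glycoform with a little precursor running alongside. Either way, a blank with the pool doesn't justify calling both bands gp120. Probe a parallel blot with 2F5 at 2 µg/ml, and if the faint upper band appears, describe it as probably containing gp160.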